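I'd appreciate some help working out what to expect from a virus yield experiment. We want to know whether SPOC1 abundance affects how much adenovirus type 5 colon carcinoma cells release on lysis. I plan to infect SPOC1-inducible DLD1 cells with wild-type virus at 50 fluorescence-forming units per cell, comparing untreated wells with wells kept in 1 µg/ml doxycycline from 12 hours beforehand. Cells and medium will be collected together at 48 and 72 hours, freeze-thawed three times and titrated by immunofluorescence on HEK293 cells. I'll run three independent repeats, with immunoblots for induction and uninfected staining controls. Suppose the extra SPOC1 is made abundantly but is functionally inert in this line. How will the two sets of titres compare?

The two sets of titres should be essentially the same at both 48 and 72 hours, within the ordinary scatter of a fluorescent focus assay, which is roughly twofold between repeats. Both will probably rise or level off together between the harvests, even though the immunoblot shows strong induction.

Could doxycycline, or the burden of making extra protein, lower the yield by slowing the cells? It would have to leave substantially fewer or less productive cells in the treated wells, and there is little opportunity for that here. A dose of 1 µg/ml is routine for induction and generally well tolerated over a few days. The head start is only 12 hours, roughly half a DLD1 doubling, so even a 20% reduction in growth rate would leave only about 7% fewer cells at infection. At 50 fluorescence-forming units per cell, nearly all susceptible cells are infected at the outset and soon stop dividing, so a small growth difference cannot keep compounding. One inert protein also adds little load beside the virus's own protein synthesis.

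Any doxycycline carried into the titration will be heavily diluted. Because you freeze-thaw cells and medium together, you will measure total infectious progeny, and small differences in the timing of lysis will not matter. Expect a treated-to-untreated ratio near one, with no consistent direction across the three repeats.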